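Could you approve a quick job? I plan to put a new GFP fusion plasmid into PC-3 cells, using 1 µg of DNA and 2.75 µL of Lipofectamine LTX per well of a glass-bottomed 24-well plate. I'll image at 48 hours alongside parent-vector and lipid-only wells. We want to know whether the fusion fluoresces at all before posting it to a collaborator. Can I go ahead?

A single customary, fairly forceful setting always makes me pause, because extra input can start undoing the result. In mass spectrometry, the usual collision energy gives certain short peptides less signal than half that energy does, probably by destroying useful fragments.

Your dose is similarly excessive for PC-3. Expect roughly 40% of cells to express, against about 70% with 0.1 µg, the same lipid and no carrier, probably because surplus DNA arouses innate defences.

For that loss to mislead you, though, your conclusion would have to depend on how many cells express. Yours is a yes or no, and even the lower fraction leaves thousands of cells in which to see fluorescence. The parent vector will confirm that transfection worked. Run it as written, and judge the fusion against the lipid-only background.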